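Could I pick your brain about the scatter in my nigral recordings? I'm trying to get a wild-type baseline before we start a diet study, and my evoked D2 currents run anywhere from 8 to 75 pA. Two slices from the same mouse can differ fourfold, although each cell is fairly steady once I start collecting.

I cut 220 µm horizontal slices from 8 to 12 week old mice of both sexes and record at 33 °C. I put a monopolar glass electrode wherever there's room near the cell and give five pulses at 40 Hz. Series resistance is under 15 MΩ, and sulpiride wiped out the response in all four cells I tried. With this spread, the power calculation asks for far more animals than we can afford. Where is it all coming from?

Most of it is probably electrode placement. A monopolar pipette activates a small volume, so the current depends on how many release sites near that cell's dendrites you happen to catch. I'd tackle things in this order:

- Standardize stimulation. Place the tip about 75 µm from the soma at a consistent depth and direction, and use an intensity on the input-output plateau. A small bipolar electrode 100 to 200 µm away is more forgiving.
- Match the anatomy. Dendritic density and D2 responses vary across the nigra, so use the same dorsoventral level and distance from the medial terminal nucleus, and avoid superficial cells.
- Measure postsynaptic variation. Finish with 10 µM quinpirole, one cell per slice, and report both raw and normalized IPSCs, since diet could alter either.

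For a quick check, hold one cell and move the stimulator to three or four sites. If that reproduces much of your range, you have the culprit. If plateau IPSCs still vary and track the quinpirole current, the remainder is mostly postsynaptic.

Then pilot four or five mice, averaging three or four cells each and logging sex and time since slicing. Redo the power calculation on mouse means, because using the single-cell SD overstates how many animals you need. If it's still unaffordable, hemisect the slices to get more cells per mouse.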